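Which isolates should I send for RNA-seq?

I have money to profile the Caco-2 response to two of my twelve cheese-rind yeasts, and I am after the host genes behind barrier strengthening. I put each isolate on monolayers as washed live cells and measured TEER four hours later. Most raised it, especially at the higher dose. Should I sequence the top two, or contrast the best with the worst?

**Best answer**

Hold off on either, because that ranking cannot identify a barrier strengthener. For about six hours, live yeast tend to push Caco-2 TEER up whatever the junctions are doing. They may add resistance by piling up on the cells, although that is unproven. Your winner could be loosening junctions, and you would label an injury response as protective.

Rank them again by dye passage. Put 1 mg/mL Lucifer Yellow in the upper chamber along with the yeast, keeping both doses and including medium alone and a known harmless yeast. Read the lower chamber at 425 nm excitation and 540 nm emission, at the start and then hourly for seven hours or more. Dye builds up slowly, so no difference at four hours settles nothing.

Divide each treated well's fluorescence gain by the medium control's gain and multiply by 100. Your candidates are those reliably under 100, while those reliably over it cause leakage. Check cell death and ZO-1 staining, then sequence the response to one confirmed tightener and one isolate that leaves flux unchanged. If none lowers flux, you have no demonstrated strengthening to profile yet.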